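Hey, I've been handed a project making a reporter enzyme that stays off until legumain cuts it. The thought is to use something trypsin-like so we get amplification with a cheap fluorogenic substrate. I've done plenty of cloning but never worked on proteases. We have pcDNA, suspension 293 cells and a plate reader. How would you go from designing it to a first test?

I'd start with human trypsinogen and replace the lysine at the end of its activation peptide with asparagine, which legumain cuts after. This also removes the normal autoactivation site. Cleavage must expose the mature enzyme's first isoleucine, since even one extra residue prevents proper activation. Keep the rest of the activation peptide, including its four aspartates, upstream of any site you try, as losing it can lower both yield and activity after cleavage.

In pcDNA, keep a signal peptide and add a C-terminal His tag. Make that mutant, a version with two alanines inserted before the asparagine, and an uncleavable alanine control. Wild type, activated with enterokinase, is your positive control.

- Transfect 30 mL cultures at 1 µg DNA per mL, serum-free because serum inhibits trypsin. Harvest on day four or five and nickel-purify.
- Activate purchased prolegumain near pH 4 as the supplier directs, and check it on its own substrate.
- Incubate 200 nM reporter with 0 to 50 nM legumain at pH 5.5 and 37°C for an hour. Minimise DTT, which attacks trypsin's disulfides.
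- Dilute twentyfold into pH 8 Tris with 10 mM calcium chloride and 50 µM trypsin AMC substrate, and read kinetically at 380/460 nm.

The two steps matter because legumain is unstable at trypsin's preferred pH. Include legumain-only wells, and run a scaled-up digest on a gel. If signal is weak, intact reporter calls for a longer digest or a short spacer before the site, while fragments call for less legumain or mutating exposed asparagines.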